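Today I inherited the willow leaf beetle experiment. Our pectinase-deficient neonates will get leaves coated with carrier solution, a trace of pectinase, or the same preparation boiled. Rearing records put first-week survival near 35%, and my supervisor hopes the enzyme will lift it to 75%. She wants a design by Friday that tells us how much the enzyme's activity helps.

Each survivor will be a larva that absorbed enough food, either from opened willow cells or from the coating itself. With those cells mostly sealed, a trace of boiled pectinase could tip the balance.

So I'll budget for about 55% surviving on boiled enzyme. Resolving twenty-point gaps takes nearly a hundred neonates per treatment, and more if they share dishes. I'm adding an equal weight of ovalbumin as another treatment, to measure protein's value against carrier. Only rescue beyond the boiled group counts as catalytic. Precedent is slim, so I'll check my guess on the next hatch.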